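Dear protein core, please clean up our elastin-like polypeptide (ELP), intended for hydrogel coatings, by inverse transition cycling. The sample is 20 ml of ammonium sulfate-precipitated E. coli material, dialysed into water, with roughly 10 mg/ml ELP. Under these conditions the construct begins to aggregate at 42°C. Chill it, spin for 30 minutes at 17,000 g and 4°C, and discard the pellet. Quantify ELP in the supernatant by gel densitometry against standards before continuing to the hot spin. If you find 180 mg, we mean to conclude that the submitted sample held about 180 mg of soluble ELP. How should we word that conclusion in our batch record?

It helps to begin with what the cold spin is meant to do. An ELP stays dissolved below its transition temperature and aggregates above it, so spinning in the cold removes debris while leaving dissolved ELP in the liquid. Your construct begins to aggregate at 42°C, which puts 4°C comfortably on the soluble side.

Ammonium sulfate can lower that transition considerably, so leftover salt would usually be worth considering. Here the sample has been dialysed, and the 42°C value applies to these very conditions. Room temperature is also well below the transition, so chilling should not dissolve a large pool that was thermally aggregated when you submitted it.

Next, think about the discarded pellet. It may contain some ELP bound up with insoluble bacterial material, which would matter if you were claiming total ELP. Your claim concerns soluble ELP, and the supernatant is the right place to measure that. A small pellet holds back little liquid compared with 20 ml. Later losses cannot affect the figure either, because it is taken before the hot spin. Finding 180 mg would also fit your rough starting estimate of 200 mg.

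Finally, a gel separates ELP from most bacterial proteins, so the sample need not be pure. However, many ELPs bind Coomassie weakly, and comparison with an unrelated protein such as albumin risks a biased mass. You have not said which standards will be used, so the record should tie the number to the same ELP.

Your conclusion is sound, and I would be confident in it with known amounts of the same ELP as the standards. Write: "The submitted sample contained approximately 180 mg of soluble ELP, determined by gel densitometry of the supernatant after centrifugation at 17,000 g for 30 minutes at 4°C, before the hot spin."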